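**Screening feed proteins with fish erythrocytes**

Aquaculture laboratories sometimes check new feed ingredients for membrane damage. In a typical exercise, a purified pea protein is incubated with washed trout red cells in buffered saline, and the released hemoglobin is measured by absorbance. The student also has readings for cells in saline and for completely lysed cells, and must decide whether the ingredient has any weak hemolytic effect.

Those readings cannot rule one out. Washed cells may break down in bare saline, whereas dissolved protein can shield them. A mildly damaging protein can therefore read the same as saline. Repeat the assay with bovine serum albumin (BSA) at a matched concentration in the same saline, and take its absorbance as zero:

Percent hemolysis = 100 × (A_pea − A_BSA) / (A_complete − A_BSA).

Report saline separately. How much albumin protects trout cells has to be measured, and the difference between the saline and BSA wells provides that measurement.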